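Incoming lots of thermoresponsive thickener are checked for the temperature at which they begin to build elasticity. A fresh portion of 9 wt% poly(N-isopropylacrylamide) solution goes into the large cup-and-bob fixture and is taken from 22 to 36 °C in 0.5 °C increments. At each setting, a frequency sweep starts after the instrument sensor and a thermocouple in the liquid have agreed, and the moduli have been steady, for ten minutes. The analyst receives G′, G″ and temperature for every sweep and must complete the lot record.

1. Use the temperatures exactly as logged. Offsets become a concern during continuous heating, when a fast ramp in a large cup can place a transition too low, possibly because the sensor is still catching up with the liquid. Such runs need a series of rates to reveal the direction of the shift and the slow range where it disappears. Here, each sweep starts at a settled temperature confirmed in the liquid, so no correction or rate series is needed.

2. Plot log G′ against temperature at 5 rad/s, and mark where it leaves the baseline. Apply the same criterion to every lot, because changing it would create apparent differences between identical materials.

3. Read the onset again at other frequencies between 1 and 30 rad/s. Agreement shows that the value does not depend on the frequency you happened to choose. The existing sweeps supply these data.

4. Enter the result as the pre-gel onset, noting the 0.5 °C step size. Associating chains can raise G′ before the solution either gels or clouds, so this name states what was measured.

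5. If the record also requires a gel point, plot tan δ = G″/G′ against temperature for each frequency and take the common intersection. At gelation, tan δ is independent of frequency, whereas the simple crossing of G′ and G″ can be several degrees away.

6. Load new solution for any duplicate, or give the used portion a long cold hold. Associations come apart slowly and could otherwise affect the second result.

7. Compare the onset with the specification and sign off as usual. Revisit step 1 only if the procedure changes to continuous heating. Experience with ramps varies among laboratories, so you would then need to measure the sign and size of any shift on this instrument.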